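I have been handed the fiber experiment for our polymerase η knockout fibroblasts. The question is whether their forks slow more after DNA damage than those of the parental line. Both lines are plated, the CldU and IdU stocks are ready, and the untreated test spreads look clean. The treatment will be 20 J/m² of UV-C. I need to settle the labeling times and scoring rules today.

I first need to consider whether the damage will be there when the second label goes in. With a drug that needs activation, such as illudin S, the effect on forks builds for hours after washout. In that case I would label with CldU before treatment and wait about three hours after washout before IdU, even though the tracks would no longer join.

These cells are getting UV-C, which creates its photoproducts during the exposure itself. There is no activation to wait for, and a gap would cost me the ability to compare each fork with itself. Consecutive pulses are the right design.

I will give 25 µM CldU for 30 minutes, wash, remove the liquid and irradiate. Then I will immediately add 250 µM IdU for 30 minutes, wash in cold PBS and harvest. I will score fibers with adjoining colors and calculate IdU/CldU for each one. Mock-irradiated dishes of both lines should give ratios near one. If irradiation lowers the ratios more in the knockout, that will support a tolerance defect.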